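Two days after an essential gene receives a damaging edit, bacteria carrying it can still turn up in sequencing, probably because spare enzyme capacity postpones the harm. Count them then and you overrate how much mutation the gene tolerates. You have to follow the population until the losses level off.

Being detectable is a lower bar than working properly, and any test with a low bar lets some failures through.

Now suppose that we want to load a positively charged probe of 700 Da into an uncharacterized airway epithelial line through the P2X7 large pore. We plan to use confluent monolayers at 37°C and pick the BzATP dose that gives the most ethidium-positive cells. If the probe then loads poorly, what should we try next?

Notice that we chose our conditions with a low bar. The ethidium-positive cell is our detectable mutant, and passing a bulky molecule is the function we assumed. We may be overcounting cells with pores, and could waste weeks blaming the probe. This is only a suspicion for airway cells, but one corneal line takes up ethidium in as many cells as a pore-forming control while excluding a larger dye.

With the bacteria, waiting exposes the error. Here a late endpoint can hide delayed entry, and no wait makes ethidium proof of the pore. So test ethidium and the larger TO-PRO-3 beside pore-forming fibroblasts, with and without a selective antagonist. Record for at least 20 minutes and compare onsets. Count on the pore for delivery only if both dyes enter and the antagonist suppresses them.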